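An enzymologist naturally assumes that extra iron can only help an iron-dependent oxygenase. Yet if the product contains an oxygen–oxygen bridge, the supplement can replace it with an isomer, probably because free iron breaks the bridge. The enzyme is then credited with the wrong reaction.

Similarly, extra PCR bands look like extra transcripts. But when long and short splice variants are amplified together, their strands can pair into looped hybrids that run above both. The mechanisms differ, but each method generates something that is then attributed to the sample.

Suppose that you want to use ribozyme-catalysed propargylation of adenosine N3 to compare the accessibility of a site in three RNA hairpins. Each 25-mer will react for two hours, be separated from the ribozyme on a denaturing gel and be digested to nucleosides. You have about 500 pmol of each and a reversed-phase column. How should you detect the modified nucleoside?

Here too, a reactive product must survive a procedure before anyone identifies it.

| Case | Susceptible material | Exposure | New form |
|---|---|---|---|
| Oxygenase | Peroxide | Added iron | Isomer |
| PCR | Related strands | Reannealing | Hybrid |
| Hairpins | N3-alkylated base | Gel purification | Aminoimidazole |

A search for intact propargyladenosine would make an accessible site seem buried. In short RNAs, gel purification converts the +38 Da adduct essentially completely to +28 Da, probably through a ring-opened +56 Da formamide that loses its formyl group. Unlike the oxygenase's isomer, this product can be distinguished by mass.

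Use positive-mode LC-MS and extract m/z 296.13, checking also 324.13 for the formamide and 306.12 for the intact adduct. Include an unmodified digest. Do not depend on absorbance at 260 nm, because the product appears to absorb weakly and can hide under guanosine. Confirm labelling on some undigested RNA by a biotin azide click and gel shift, since the alkyne survives.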